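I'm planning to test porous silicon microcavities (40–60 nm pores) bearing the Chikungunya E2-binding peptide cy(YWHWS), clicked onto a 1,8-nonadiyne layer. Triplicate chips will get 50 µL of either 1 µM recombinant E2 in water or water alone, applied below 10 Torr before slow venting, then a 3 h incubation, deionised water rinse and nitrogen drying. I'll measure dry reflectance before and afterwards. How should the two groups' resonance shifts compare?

The E2 chips should shift to longer wavelengths, while the water chips should stay close to their starting resonance. As a rough estimate, expect a red shift of a fraction of a nanometre to a few nanometres, depending on chip area, layer thickness and how much protein is retained.

E2 is only several nanometres across, so it can enter 40–60 nm pores. Each drop supplies 50 pmol, or roughly 2 µg. Protein that remains after drying replaces air in the pores, raising the effective refractive index and therefore the resonance wavelength.

Could the vacuum step produce that difference by itself? It removes trapped air so that liquid can wet the pores, and both groups receive it, so any residual water or slight oxidation should affect them similarly. The nonadiyne layer also limits oxidation over three hours. Nor can simply trapping solution contribute much. At roughly 0.05 mg/mL, one filling of the pores would leave protein occupying only about 0.004% of their volume, even without a rinse. A measurable shift requires E2 to accumulate on the walls.

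Dry the chips consistently, measure the same spot each time, and report the mean E2 shift minus the mean water shift. That difference measures retained E2. If you later want to say how much is due to peptide recognition rather than ordinary adsorption, compare it with chips bearing a scrambled peptide.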